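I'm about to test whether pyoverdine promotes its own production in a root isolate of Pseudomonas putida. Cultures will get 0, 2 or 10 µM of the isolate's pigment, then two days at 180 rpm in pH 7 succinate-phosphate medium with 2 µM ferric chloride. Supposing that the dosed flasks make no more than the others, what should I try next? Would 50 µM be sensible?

Before raising the dose, ask whether your zero really is zero. When the background already supplies enough of an input, changing what you add says little about its importance. Electrophysiologists meet this with the human channel TRPM2, which stays inactivated in a nominally calcium-free wash, probably because the remaining traces suffice to hold it there.

Your background source is the culture. On that much ferric chloride, expect iron-limited cells to secrete more pyoverdine than your present top dose. What you add also delivers iron, so dosed flasks may finish lower. Going to 50 µM leaves that control unchanged, and you could abandon a real effect.

Change the iron salt instead. Although ferrous iron oxidises in air, fresh 2 µM ferrous sulfate can keep synthesis repressed for two shaken days, with no chelator. Dissolve 27.8 mg of the heptahydrate in 100 mL, filter, and promptly add 2 mL per litre to iron-free medium that already contains the pyoverdine. Keep a ferric set alongside, and subtract the doses from your totals. This is known from one strain, so check that your undosed ferrous flasks grow but stay almost colourless.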